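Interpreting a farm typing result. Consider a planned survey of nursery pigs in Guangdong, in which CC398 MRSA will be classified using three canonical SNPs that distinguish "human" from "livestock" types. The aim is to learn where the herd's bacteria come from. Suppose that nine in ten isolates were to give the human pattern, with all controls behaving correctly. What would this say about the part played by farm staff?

It would not show that staff infected the pigs. The SNPs mark the classic livestock branch, so "human" means only that an isolate lies outside it. China has a separate, mostly animal clade, probably adapted to animals, whose members receive this call too. Place the isolates in a recombination-masked tree with classic references and regional animal and human genomes, including methicillin-susceptible ones. An incomplete immune evasion cluster (scn, chp, sak) together with tet(L) supports livestock association, while a complete cluster fits spillover better. Assign host association from the clade, with the genes as support.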